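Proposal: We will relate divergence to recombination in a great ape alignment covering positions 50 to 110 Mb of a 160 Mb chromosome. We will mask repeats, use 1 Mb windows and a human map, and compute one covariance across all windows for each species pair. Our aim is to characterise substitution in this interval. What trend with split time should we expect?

Review: Pooling every window raises the question of whether opposing signals will cancel, as when a neuron firing at opposite phases of a stimulus averages out as unresponsive. In apes, that happens when highly recombining, rapidly diverging chromosome ends are combined with the interior, whose trend they can overturn.

Your alignment contains no ends. The middle half runs from 40 to 120 Mb, and the interval sits inside it, so nothing needs trimming.

You may well find a negative covariance that declines with split time, consistent with purifying selection, even where a complete chromosome would give a positive one. Other groups' results are mixed, so let your own slope settle the sign. Go ahead with one covariance per pair, using all sixty windows.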